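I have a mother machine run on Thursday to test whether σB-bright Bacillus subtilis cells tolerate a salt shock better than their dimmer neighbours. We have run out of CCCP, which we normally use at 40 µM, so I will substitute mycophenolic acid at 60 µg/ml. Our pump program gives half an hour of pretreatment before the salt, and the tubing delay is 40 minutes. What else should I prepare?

Rewrite the pump program, because half an hour will leave these cells essentially unprimed. CCCP's short-lived signal is halfway up in about 20 minutes, whereas mycophenolic acid takes about 190 and then holds.

Aim for seven hours of exposure. Switch to the drug at −40 minutes and to salt at +380, giving arrivals at 0 and +420. Average each lineage over +370 to +410 and subtract its untreated baseline.

Seven hours is an extrapolation, so before Thursday, film the drug alone for at least ten hours. Your scoring window should be flat and above roughly 90% of the full rise.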